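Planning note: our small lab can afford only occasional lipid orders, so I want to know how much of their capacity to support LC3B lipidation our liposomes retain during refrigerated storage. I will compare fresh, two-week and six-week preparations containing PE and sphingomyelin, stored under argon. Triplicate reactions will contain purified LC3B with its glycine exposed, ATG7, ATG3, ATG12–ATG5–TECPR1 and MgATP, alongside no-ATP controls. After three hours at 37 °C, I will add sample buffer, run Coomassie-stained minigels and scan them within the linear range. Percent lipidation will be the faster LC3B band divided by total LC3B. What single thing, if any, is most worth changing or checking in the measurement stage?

My readout treats everything in the faster band as LC3B–PE, so I need to know what else could end up there, and what could go missing.

LC3B first passes through an adenylate on ATG7, then thioesters with ATG7 and ATG3, before reaching PE. Reducing sample buffer should return the thioester-bound material to the free pool. Any stable conjugates to the enzymes would run much higher and leave the two-band total, but these should be minor, and visible on the gel if substantial. Lipidated protein stuck to liposomes is recovered because I add SDS to the whole reaction, with no pelleting step. Loading differences cancel in the ratio, and a modest staining difference between the two forms should affect all storage ages similarly.

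Three hours may take the reactions to a plateau and hide slower kinetics. That limits my claim to yield under these conditions, which is still a useful meaning of capacity for planning orders.

The identity of the faster band is harder to dismiss. Proteolytic clipping could produce one, but that should also appear without ATP. The adenylate would not. It needs only LC3B, ATG7 and MgATP, and denaturation releases it from the enzyme. As I recall, adenylated ATG8 proteins can run ahead of the unmodified form, close to the lipidated band, although I am unsure how well LC3B–AMP would survive or resolve on my gels. Its amount may be small if ATG7 is scarce relative to LC3B, but it could accumulate when transfer to lipid stalls. That is just the situation in a deteriorated preparation, so old liposomes could appear to retain activity they have lost, and my no-ATP lanes would look perfectly clean.

The one thing I will add is a complete reaction with MgATP but no liposomes, run beside the samples, which costs no lipid. If it shows no faster band, the measurement stands as planned. If it shows one, I risk overestimating retained capacity and will need to resolve that species from LC3B–PE before quantifying.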